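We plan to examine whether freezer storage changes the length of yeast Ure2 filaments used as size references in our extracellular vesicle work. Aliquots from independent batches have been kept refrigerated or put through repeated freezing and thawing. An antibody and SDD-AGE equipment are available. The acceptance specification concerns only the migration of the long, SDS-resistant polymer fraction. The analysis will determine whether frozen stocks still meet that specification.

**Choice of assay.** SDD-AGE can hide real differences when a question involves small oligomers or assemblies that detergent disrupts. Comparisons of exosome cargo often do, and they call for gentle glutaraldehyde cross-linking before lysis, with soluble-only vesicles as a control. Here the specification covers only long SDS-resistant polymers. SDD-AGE measures that population directly and will be used as usual. Cross-linking followed by SDS-PAGE would leave these filaments unresolved at the top of the gel.

**Procedure.** Equal amounts of Ure2 will be incubated in SDS sample buffer at room temperature. Frozen and refrigerated aliquots from each batch will run in neighboring lanes of one agarose gel, followed by transfer and immunoblotting at an unsaturated exposure.

**Analysis.** We will record the median migration distance and the width of each polymer smear, then calculate paired differences within batches. Duplicate lanes will indicate technical variation. A consistent shift toward faster migration will be read as shortening of the resistant polymers. Frozen stocks will be accepted if their profiles remain within the specified range.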